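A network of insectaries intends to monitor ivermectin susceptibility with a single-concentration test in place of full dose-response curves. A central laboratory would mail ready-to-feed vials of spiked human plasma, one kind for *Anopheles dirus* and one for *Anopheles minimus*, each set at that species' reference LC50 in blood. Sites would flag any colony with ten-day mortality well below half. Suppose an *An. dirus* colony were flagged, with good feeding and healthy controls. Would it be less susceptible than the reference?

**1. What would a quick verdict of reduced susceptibility get wrong?**

It would blame the mosquitoes for something the vial could explain. Close to the LC50, ivermectin kills fewer *An. dirus* in human plasma than in whole blood. Feeding rates and drug-free survival are alike on the two meals, so the healthy controls do not clear the kit. The effect is known from one colony per species, and its size elsewhere may differ, but a plasma result cannot simply be judged against a blood benchmark.

**2. Could the network apply one adjustment to all its vials?**

No. In *An. minimus*, plasma increases the kill, and so could conceal a real loss of susceptibility. An adjustment that raised mortality figures to suit *An. dirus* would conceal it further. Mailing frozen whole blood fails too, because only a small minority of *An. dirus* and virtually no *An. minimus* will drink it.

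**3. How should the test be run?**

Above all, each site should use fresh whole blood. Staff should dilute DMSO stock in human AB-positive plasma in amber glass to 100 times the test concentration, mix 0.1 mL with 9.9 mL of blood, and feed it alongside a drug-free control.

Sites should also share one diet: 5% multivitamin syrup plus 5% sucrose for the first 48 hours of adult life, then 10% sucrose, or sucrose throughout if controls thrive. Syrup given right up to the fast lifts the *An. dirus* LC50 by roughly 70% and could itself trigger a flag.

Any replacement meal must first be calibrated in each species, by dividing one cohort between it and fresh blood at an identical final concentration near the LC50, with drug-free controls and three replicates read at ten days. Plasma frozen at collection and brought to a hematocrit of 0.45 with fresh compatible red cells is the first candidate, though unproven. It delivers 0.55 times the plasma concentration.

The network should set the flag aside and retest that colony on fresh blood.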